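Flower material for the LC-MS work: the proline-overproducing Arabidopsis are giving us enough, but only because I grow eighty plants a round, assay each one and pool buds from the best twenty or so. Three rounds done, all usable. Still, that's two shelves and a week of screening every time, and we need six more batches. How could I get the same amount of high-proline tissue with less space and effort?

Your best saving is a line that breeds true. Keeping twenty of eighty is suspiciously close to the quarter expected to be homozygous in a segregating seed stock, so you may be selecting the same genotype every round.

1. Plate about 100 seeds of your current stock on selection. Roughly 75% resistance supports a single segregating locus.
2. Let eight to twelve of your best plants self, leaving some inflorescences unpicked, and collect seed from each separately.
3. Plate 50 to 100 seeds per family and keep those that are fully resistant.
4. Assay buds from about ten plants in each of the best few families. Bulk a uniformly high family, with enough seed for all remaining batches.
5. Grow about 25 plants per round, checking a few individuals and an aliquot of each pool.

If the stock is already homozygous, or high parents give mixed offspring, suspect variable silencing and switch to a stable, preferably single-copy line. If high proline follows shelf position, even out watering and light, since you may be picking stressed plants.

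You can also cut the primary bolt to encourage branching and harvest every few days into liquid nitrogen, at a fixed bud stage and time of day. Repeated picks count as one biological replicate. Before combining old and new batches, compare pools in the same LC-MS run.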